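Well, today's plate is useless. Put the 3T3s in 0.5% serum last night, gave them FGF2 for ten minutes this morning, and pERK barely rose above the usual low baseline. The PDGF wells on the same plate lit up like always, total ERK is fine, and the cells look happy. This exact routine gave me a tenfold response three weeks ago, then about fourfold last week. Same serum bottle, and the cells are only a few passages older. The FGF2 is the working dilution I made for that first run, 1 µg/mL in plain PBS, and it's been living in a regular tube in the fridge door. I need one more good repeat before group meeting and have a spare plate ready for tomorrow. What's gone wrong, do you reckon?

Your FGF2 has almost certainly lost its activity. At 1 µg/mL without carrier, it sticks to plastic and deteriorates over weeks in the fridge. The normal PDGF response clears the ERK pathway and detection.

For tomorrow:

1. Starve the spare plate tonight as usual.
2. Thaw an untouched stock aliquot, or borrow or reconstitute fresh FGF2. Dilute just before use in PBS with 0.1% BSA in a low-binding tube.
3. Stimulate for ten minutes at your usual dose (typically 10 to 25 ng/mL), alongside untreated, PDGF and old FGF2 wells. Fresh working where old fails confirms the cause and gives you your repeat.

If both fail, suspect the stock and try another vial. Keep single-use aliquots with BSA at -80°C, and treat last week's fourfold result as probably underdosed.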